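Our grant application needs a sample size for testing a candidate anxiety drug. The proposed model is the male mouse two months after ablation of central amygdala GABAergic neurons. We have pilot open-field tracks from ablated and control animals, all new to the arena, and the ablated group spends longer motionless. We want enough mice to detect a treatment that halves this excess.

Ordinarily you would halve the pilot difference and calculate power, but that assumes the excess is anxiety. These lesions can cause epilepsy by two months, with novelty a suspected trigger. Thus, measured immobility = ordinary immobility + ictal immobility + postictal immobility, and a purely anticonvulsant drug could appear anxiolytic.

The last two terms are of unknown size, so repeat the pilot with synchronized video and EEG in both groups, from home-cage baseline through transfer and testing. Calculate percent immobility with and without intervals from seizure onset to EEG recovery. Base power on the remaining difference and variance, recognizing that chronic epilepsy could still contribute.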